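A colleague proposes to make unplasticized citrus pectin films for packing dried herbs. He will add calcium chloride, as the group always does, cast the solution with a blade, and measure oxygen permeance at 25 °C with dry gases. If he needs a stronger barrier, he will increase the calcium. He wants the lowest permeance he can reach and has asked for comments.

**Review:** The most useful change is the salt. An equal molar amount of calcium propionate, or else acetate, blocks dry oxygen better in citrus pectin, whereas piling on calcium can crack the film.

Other groups' findings are mixed, so he should test the substitute alongside chloride, using a minimum of four independent castings apiece and comparing permeance multiplied by thickness at his packing humidity. A null result calls for checking film defects, seals and instrument range before resuming chloride. With a reduction larger than the variation between castings, he should switch.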